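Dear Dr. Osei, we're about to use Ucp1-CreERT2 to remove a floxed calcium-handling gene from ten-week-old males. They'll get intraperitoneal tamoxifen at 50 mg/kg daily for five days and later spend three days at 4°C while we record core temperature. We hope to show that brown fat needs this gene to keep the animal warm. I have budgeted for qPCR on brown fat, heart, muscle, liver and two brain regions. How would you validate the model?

The natural first move is your qPCR panel, followed by "brown fat-specific" if the other tissues look normal. However, Ai9 crosses of this driver can show sparse recombination in the choroid plexus, which you aren't collecting. It remains uncertain whether target genes are lost there.

Set up your own Ai9 cross with the same age, injections and cold exposure, plus Cre-negative and uninduced animals. Look broadly for fluorescence, expose the plexus, and section whatever glows. Recheck white fat too, since browning switches on Ucp1. List all extra sites when you describe the model.

Core temperature reflects the whole mouse, so also test plexus DNA for your recombined allele by PCR. Compare several injected Cre-positive and Cre-negative littermates, dissecting brown fat afterward to avoid contamination. Check with diluted recombined DNA that you can detect a fraction smaller than the labelled one.

If nothing amplifies, write "no detectable deletion" and disclose the reporter signal. If you get a Cre-dependent band, report deletion, and should it plausibly affect temperature, add an independent driver before concluding that brown fat alone is responsible.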